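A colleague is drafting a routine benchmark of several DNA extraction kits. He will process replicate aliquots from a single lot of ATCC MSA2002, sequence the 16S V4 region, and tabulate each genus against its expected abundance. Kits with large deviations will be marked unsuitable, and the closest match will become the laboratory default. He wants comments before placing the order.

Every verdict in this plan depends on MSA2002, and that material is known to give a large *Bacillus* surplus in V4 data. How many lots are affected is unclear. Where it occurs, it persists across extraction methods and pipelines, and a genus expected at roughly 6% can take more than 30% of reads. The same methods reproduce the eight bacteria of the ZymoBiomics cell mock reasonably well, although Gram-positives tend to be low. He could therefore mark good kits unsuitable, and more replicates would only repeat the mismatch.

The main revision is to include another supplier's whole-cell mock, with duplicate extractions of both for each kit. He should also write down the decision rule beforehand: a mock that all kits distort severely and similarly is reported but does not contribute to the ranking.

Should *Bacillus* run high, he should first verify its target using the lot certificate and 16S copy numbers. If the gap stands, he can measure *Bacillus* and total 16S in the same extracts by calibrated qPCR, priming outside V4, and divide the first by the second. A value close to target directs attention to library amplification or analysis, and those need fixing before any kit is judged. A high value from every kit locates the surplus in the extracted DNA, without distinguishing the vial from a common extraction bias. The other mock then decides.

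Lysis should not be retuned simply to make the table agree. An absent genus still deserves investigation, however. *Cutibacterium acnes* amplifies weakly with standard V4 primers, and a pipeline can miss it altogether.

The revision costs twice the mock extractions and may leave him relying on one simple community, with no guarantee of a truer order for real samples. I would approve the benchmark with the second mock and the exclusion rule added, and adopt its winner as the provisional default.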